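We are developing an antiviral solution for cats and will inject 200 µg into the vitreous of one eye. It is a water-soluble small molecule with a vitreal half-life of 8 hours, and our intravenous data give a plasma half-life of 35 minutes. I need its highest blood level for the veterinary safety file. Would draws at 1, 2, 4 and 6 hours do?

The usual model empties vitreous straight into blood, overlooking a possible intermediate stage that could move your peak from about 2 hours to 10–24. Other drugs peak early, and labs disagree, so check yours.

Simulate both direct transfer and vitreous → transit → plasma, with transit emptying at one-third, one and three times the vitreal rate. Keep your early draws and add 0.5, 9, 12, 16, 20, 24, 36 and 48 hours. Then fix the measured vitreal and intravenous rates, fit the transit rate to those samples, and see which model follows the curve.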